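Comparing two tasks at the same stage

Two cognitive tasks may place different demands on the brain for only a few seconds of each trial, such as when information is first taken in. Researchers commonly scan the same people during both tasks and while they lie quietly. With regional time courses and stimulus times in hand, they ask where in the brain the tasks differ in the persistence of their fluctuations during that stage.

Give every condition comparable processing. Extract equally long pieces at the stage's onset and link them chronologically, then assemble an equally long resting series from shuffled pieces of that duration. Obtain detrended fluctuation exponents over common short scales, and contrast the conditions one region at a time.

Expect most of the overall gap between task and rest to disappear, chiefly because linking pieces raises task exponents. An uncut run is therefore a misleading benchmark, although regional contrasts between linked series can still separate tasks. Check the shift locally, as strongly engaged regions or other trial timings may not show it.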